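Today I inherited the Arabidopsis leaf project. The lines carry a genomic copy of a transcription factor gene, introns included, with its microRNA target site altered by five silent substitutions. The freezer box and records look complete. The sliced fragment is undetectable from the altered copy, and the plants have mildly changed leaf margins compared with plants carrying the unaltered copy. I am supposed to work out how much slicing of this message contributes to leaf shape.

My first impulse is to score the leaves and call the contribution small. But I only know that slicing stopped. If those five bases created a splice acceptor, an upstream donor could now route the message into decay, and I would be underestimating slicing.

I'll start by looking for a new pyrimidine-adenine-guanine motif, particularly behind a pyrimidine-rich stretch and a possible branch point. Then I need an independent allele, so I'll remove a few codons from the target site in frame and check both protein function and loss of slicing. I'll also sequence RT-PCR products running from before the donor to beyond the edit and native acceptors.

If the deletion has the stronger effect, I'll disable the donor in all three versions. Seeing the silent version catch up, with little change in the unaltered one, would implicate splicing. Losing normal splicing could ruin the protein, though, so those controls matter.

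The evidence I know concerns a single yeast gene, and plants may differ. I'll use whichever allele adds no junctions, or either if both are clean and agree.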